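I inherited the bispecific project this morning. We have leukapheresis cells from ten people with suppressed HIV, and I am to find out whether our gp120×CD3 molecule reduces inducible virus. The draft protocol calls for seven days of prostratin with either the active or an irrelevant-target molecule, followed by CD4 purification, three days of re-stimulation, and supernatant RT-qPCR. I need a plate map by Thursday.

What would I conclude if the two arms came out equal? The molecule might have failed, or a week of prostratin might already have blunted the second response. I need to see prostratin's own effect, and a pilot in other donors won't tell me which of these ten are affected.

So everyone gets four replicated arms: vehicle (V), prostratin only (A), prostratin with control (C), and prostratin with active (T). I'll match bispecific doses, keep antiretrovirals in, and re-stimulate equal viable CD4 numbers, including V.

Before looking at T, I'll define what counts as an A/V drop beyond replicate scatter and mark those donors. I'll also check that C/A is about one and that C sits comfortably above the quantification limit. Then I'll calculate 100 × (1 − T/C) from medians and run a rank test.

A null in a marked donor goes down as inconclusive. Support for this masking is limited, so all ten stay in the report, shown together and by group. I'll request extra donors today.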